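On the human tongue, some variants of the bacterial marker gene 16S rRNA rise and fall in near lockstep even though they match different families, as with a Haemophilus and Neisseria pair in one host. Because a genome often carries several slightly different copies of this gene, it is tempting to merge tightly correlated variants. But each of these two matches genomes of the other's genus poorly, so merging them would very likely count two organisms as one.

A shared microhabitat or a close interaction may explain the tracking. Other correlated pairs really can share a cell: two tongue Veillonella variants, one nucleotide apart, occur in the same reference genome. That does not establish that they always share cells in a given host.

Use correlation within each host, in both counts and proportions, only to nominate pairs. Then check each pair with the following lookup, which is workable but has no established error rate.

Classify both sequences against a curated reference, such as the Human Oral Microbiome Database. Search both with BLAST against whole genomes of the assigned taxa and their close relatives, recording each variant's best full-length match in each genome. A database with one sequence per species cannot reveal differing copies.

1. If each variant closely matches a different taxon and matches the other's genomes far worse than copies within those genomes match each other, keep them separate. Copies are usually about 99% identical, so a match below about 90% is clearly poor. Report the covariation without assigning a cause.
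2. If one genome contains both, plot their read ratio over time and look for samples where one is abundant alone. If the ratio stays near that genome's copy ratio, start with a provisional merge. If it drifts beyond counting and technical noise, or one variant is abundant alone, keep tracking them separately despite the genome match.
3. If the variants are similar and no genome contains both, leave them unresolved and report organism counts both ways. The resident strain may be unsequenced, and draft assemblies often collapse gene copies. Sequence isolates from the host if the answer is critical.

Summing variants of one genus for a genus-level profile remains correct, as does tracking a single variant's share of reads. It isn't established how common the problem is across people, or whether it extends to plaque, gut, environmental samples or other marker genes. In those settings, run the lookup before merging variants or claiming interactions, and leave close pairs unresolved when sequenced relatives are lacking.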